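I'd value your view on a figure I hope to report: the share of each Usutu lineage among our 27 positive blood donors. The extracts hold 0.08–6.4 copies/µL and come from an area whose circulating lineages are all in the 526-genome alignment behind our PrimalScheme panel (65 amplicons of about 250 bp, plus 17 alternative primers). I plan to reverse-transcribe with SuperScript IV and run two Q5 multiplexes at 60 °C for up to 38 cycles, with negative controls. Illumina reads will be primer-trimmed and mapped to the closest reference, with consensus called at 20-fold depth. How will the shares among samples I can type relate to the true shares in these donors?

For the shares to be skewed, the chance of typing a sample has to depend on its lineage, so I am looking for ways that could happen.

My first thought is primer mismatch, which can cause amplicons to drop out in one lineage more than another. Here, though, every locally circulating lineage was in the design alignment, there are 17 alternative primers, and annealing at 60 °C is fairly forgiving. Assigning a lineage also needs only enough informative sequence, so losing a few of 65 amplicons would leave gaps without losing the call. A lineage would have to fail across much of its genome to disappear from my count, which seems unlikely with this panel.

Low input is the more substantial limit. If roughly 10 µL goes into reverse transcription, I have about 1 to 64 genome copies before conversion losses and splitting between pools. The weakest extracts will give patchy coverage or nothing, and 20-fold depth may represent only one starting molecule. That mainly reduces the number I can type. It would bias the shares only if lineages differed substantially in donor viral load, and I would expect the timing of donation during a brief viraemia to matter much more. Occasional polymerase errors should not mimic a lineage's pattern across several amplicons.

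With 38 cycles I also consider carryover, but clean negative controls and consistent lineage markers across each genome would make that an unlikely explanation.

I therefore expect the shares among typed samples to approximate the true shares in these donors, without a systematic tilt towards any lineage. I would report counts, with the number typed out of 27 and the untyped samples listed separately. Each donor represents about four percentage points of the total, so a rare lineage could be missed by chance among the weakest extracts.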